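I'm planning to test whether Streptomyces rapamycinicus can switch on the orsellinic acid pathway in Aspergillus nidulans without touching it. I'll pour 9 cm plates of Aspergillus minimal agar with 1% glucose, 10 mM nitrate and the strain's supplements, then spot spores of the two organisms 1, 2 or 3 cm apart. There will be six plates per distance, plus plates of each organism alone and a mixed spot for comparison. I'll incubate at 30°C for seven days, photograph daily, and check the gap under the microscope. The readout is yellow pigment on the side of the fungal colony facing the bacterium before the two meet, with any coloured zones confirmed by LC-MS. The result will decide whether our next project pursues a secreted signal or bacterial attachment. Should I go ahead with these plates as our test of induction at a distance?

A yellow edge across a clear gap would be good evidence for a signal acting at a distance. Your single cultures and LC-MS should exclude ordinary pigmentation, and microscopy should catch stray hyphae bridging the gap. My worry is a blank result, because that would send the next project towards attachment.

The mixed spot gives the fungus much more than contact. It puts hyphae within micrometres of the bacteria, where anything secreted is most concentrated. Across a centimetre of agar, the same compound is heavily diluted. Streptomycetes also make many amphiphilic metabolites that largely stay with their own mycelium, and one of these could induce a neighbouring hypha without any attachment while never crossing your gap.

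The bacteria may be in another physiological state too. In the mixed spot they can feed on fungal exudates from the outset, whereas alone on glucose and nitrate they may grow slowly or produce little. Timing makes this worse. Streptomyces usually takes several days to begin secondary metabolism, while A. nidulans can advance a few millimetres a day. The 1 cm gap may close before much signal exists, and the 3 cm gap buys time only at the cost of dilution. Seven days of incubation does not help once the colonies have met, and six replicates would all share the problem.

Can the receiving side be made more sensitive? The response may depend on how much inducer each fungal cell gets, and glucose and nitrate across the whole plate will build a dense colony. The little that crosses the gap would be divided among a great many hyphae, so a real secreted signal could give almost no colour. That is a risk you can reduce by feeding the fungus less.

I would therefore replace the uniform medium with salts agar containing no added carbon or nitrogen. Set two small nutrient plugs into it at your chosen spacings, one of supplemented minimal agar for the fungus and one of rich agar for the bacterium. The rich plug addresses slow bacterial growth, and the fungus must spread towards it as a fine network with few cells to share the dose.

Look for yellow in that network on the facing side before contact, with your microscopy and LC-MS as planned. Grow the fungus alone on the same plates too, since starvation might itself cause pigment.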